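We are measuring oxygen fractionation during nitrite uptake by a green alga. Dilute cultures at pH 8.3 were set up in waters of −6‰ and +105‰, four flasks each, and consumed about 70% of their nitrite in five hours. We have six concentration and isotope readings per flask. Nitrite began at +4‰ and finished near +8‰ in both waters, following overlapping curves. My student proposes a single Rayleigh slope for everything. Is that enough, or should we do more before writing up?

A quick pooled fit would pass off exchange error as fractionation if your cells were rapidly trading oxygen between nitrite and water. In that circumstance, estimates can change with the water's label, and you would need several graded waters, fitted individually, before combining anything.

Your nitrite, however, followed the same path in waters 111‰ apart. Replacing even a few percent of its oxygen would have separated the curves by several per mil. Exchange is therefore negligible over these five hours, and your student's proposal is sound.

For each sample, calculate f, the fraction of that flask's starting nitrite still present. Fit δnitrite ≈ δinitial − ε ln f across all eight flasks with a common slope, taking positive ε to mean that light nitrite is consumed faster. Treat flasks as the independent replicates when calculating the confidence interval, because readings from one flask are related. Look over the residuals for curvature as you normally would, then report ε as the net uptake effect under these growth conditions. You need no additional water levels or fitted exchange term.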